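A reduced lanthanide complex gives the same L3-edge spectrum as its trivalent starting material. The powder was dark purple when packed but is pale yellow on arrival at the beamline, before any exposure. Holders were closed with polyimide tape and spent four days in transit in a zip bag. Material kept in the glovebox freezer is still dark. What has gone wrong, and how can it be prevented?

The complex almost certainly oxidized in transit. Polyimide tape and its adhesive let oxygen and water through, and a zip bag adds little protection over four days. Thermal decomposition is the next candidate, since your surviving material was kept cold as well as inert. Reaction with the adhesive or a damp diluent is also possible.

To distinguish these, leave three portions at room temperature for four days: neat powder in a sealed vial in the glovebox, a taped holder in the glovebox, and a taped holder bagged in air. If only the last fades, air is responsible. If both holders fade, suspect the packing materials. If all three fade, the compound needs to stay cold.

Next time, use holders with clamped windows and indium or O-ring seals, keeping adhesive away from the powder. Dry boron nitride under vacuum at about 200 °C overnight. Heat-seal each holder in a foil laminate pouch under argon, ship in a nitrogen dry shipper, and open just before mounting under vacuum or helium. Test the seals cold, since elastomers can leak. If that fails, send flame-sealed ampoules and load in the facility's glovebox.

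Pack a spare as a color indicator, and deliberately expose it to air after measuring it. The spectrum should change, although some divalent lanthanides lie within 1 eV of their trivalent precursors.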